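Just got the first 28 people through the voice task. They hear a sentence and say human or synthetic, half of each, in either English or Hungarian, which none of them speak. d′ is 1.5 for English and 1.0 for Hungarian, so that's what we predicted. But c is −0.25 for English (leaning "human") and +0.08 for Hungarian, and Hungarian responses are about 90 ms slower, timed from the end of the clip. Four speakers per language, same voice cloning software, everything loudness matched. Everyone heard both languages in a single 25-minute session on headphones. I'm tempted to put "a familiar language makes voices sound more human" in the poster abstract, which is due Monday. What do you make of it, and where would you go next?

I'd soften that claim. Your averages imply that real voices were called human about 84% of the time in English and 66% in Hungarian, while clones barely differed (31% versus 28%). With four speakers each, one odd Hungarian recording could explain much of that. And if languages were shuffled together, the contrast may nudge people to treat foreign as "synthetic", while switching may slow them.

- Before Monday, plot those rates by speaker, drop each speaker in turn, and get paired confidence intervals for d′ and c. Keep the 90 ms secondary, since people can decide mid-clip.
- If it holds, write "Listeners distinguished human from cloned voices better in English than in unfamiliar Hungarian, where real voices were more often judged synthetic." If shuffled, add that bias and timing differences may reflect mixing.
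- Next, test English and Hungarian listeners with a dozen or more identically recorded speakers per language. Block language in counterbalanced order to see whether the bias survives. Familiarity predicts that the gap shrinks or reverses for Hungarians, depending on their English.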